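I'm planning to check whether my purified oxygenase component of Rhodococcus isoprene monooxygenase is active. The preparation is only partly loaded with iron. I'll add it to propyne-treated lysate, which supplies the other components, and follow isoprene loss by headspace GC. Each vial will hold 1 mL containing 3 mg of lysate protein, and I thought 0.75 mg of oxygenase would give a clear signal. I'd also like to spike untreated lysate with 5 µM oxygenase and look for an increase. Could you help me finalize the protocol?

Change the dose first. Your 0.75 mg is 0.25 mg per mg of lysate protein, and with iron-deficient oxygenase that falls short of restoring the original rate, whereas about 0.1 mg per mg restores it. Adding more lowers the total rate, so your design could make active protein look like a failure. My own suspicion is that the excess holds on to scarce coupling protein and leaves fewer complete complexes.

1. Split one batch of lysate. Treat one portion with propyne, take another through the same handling without propyne, and reserve some untreated. The mock-treated portion defines full recovery.

2. Give duplicate vials of treated lysate 0, 0.075, 0.3 and 0.75 mg of oxygenase, corresponding to 0, 0.025, 0.1 and 0.25 mg per mg. The best dose for your batch may lie to one side of 0.1.

3. Make up the differences with storage buffer, so that lysate and buffer volumes match throughout.

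4. Measure initial isoprene consumption and subtract the rate of the zero-dose vials. Divide by the mass of added oxygenase to obtain specific activity only where the corrected rate is proportional to dose.

5. In the untreated lysate, add purified ferredoxin and coupling protein with the oxygenase, all at 5 µM. At your lysate concentration, expect oxygenase alone to cut the rate by about half and the three together to roughly double it.

6. Run untreated lysate with no additions and with just the two partners. They might stimulate the native enzyme, so credit your preparation only with the gain over the partners alone.

7. If none of the doses revives the propyne-treated lysate, try the same supplement there next, on the chance that its benefit carries over.

Make 0.3 mg per vial your working dose, and judge the preparation from the whole series.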